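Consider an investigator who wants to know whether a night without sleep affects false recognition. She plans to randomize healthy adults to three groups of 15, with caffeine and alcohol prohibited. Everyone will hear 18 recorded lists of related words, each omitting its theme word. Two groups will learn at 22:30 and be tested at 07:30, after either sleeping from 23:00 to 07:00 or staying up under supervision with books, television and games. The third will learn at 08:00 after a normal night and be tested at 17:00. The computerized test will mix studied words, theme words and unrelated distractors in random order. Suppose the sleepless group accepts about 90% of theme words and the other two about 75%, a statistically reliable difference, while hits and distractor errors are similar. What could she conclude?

A theme word's familiarity arises during learning, persists through nine hours and becomes a response at testing. At learning, the two night groups are treated alike, so evening fatigue cannot explain their difference. During retention, the daytime group also stays awake and meets interfering material, yet matches the sleepers, making ordinary waking interference an unlikely cause.

At retrieval, cortisol could matter, since it varies with clock time, awakening and stress. However, sleepers tested shortly after waking should be near their daily peak, while the 17:00 group should be much lower, and both score 75%. Cortisol would have to produce a 15-point gap while that large natural contrast produced none. Quiet supervised waking is a mild stressor, so this is unlikely. At the final response, a general readiness to say "old" should also raise hits and distractor errors, which remain similar.

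She can reasonably conclude that a night without sleep increases false recognition of theme words by about 15 percentage points in this task. The matching comparison groups point toward being sleep deprived at retrieval, more than simply lacking sleep after learning. Adding a group tested after recovery sleep would examine that interpretation.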